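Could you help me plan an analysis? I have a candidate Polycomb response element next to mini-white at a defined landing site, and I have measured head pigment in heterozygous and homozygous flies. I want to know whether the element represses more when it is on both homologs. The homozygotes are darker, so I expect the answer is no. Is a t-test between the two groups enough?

Build a matching reporter line without your element, at that very site, before drawing a conclusion. An unsilenced reporter can gain much more than twofold on becoming homozygous, so your darker flies could still be strongly silenced. Your t-test cannot reveal that. The gain depends on the site and is sparsely documented, which is why you must measure it.

Assay all four genotypes together, at equal age and in one sex, with 30 to 50 heads in each replicate. Then compute (element heterozygote / element homozygote) / (control heterozygote / control homozygote), with an interval reflecting every measurement. An interval clearly above 1 indicates pairing-sensitive silencing. Be cautious if any reading approaches the blank.

Present the four pigment values, plus control divided by element pigment at each zygosity. Follow up with both lines in a Polycomb mutant background, including transgene homozygotes, where only the element line should gain color. Use additional controlled sites before making a general claim. For now, your question remains undetermined.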